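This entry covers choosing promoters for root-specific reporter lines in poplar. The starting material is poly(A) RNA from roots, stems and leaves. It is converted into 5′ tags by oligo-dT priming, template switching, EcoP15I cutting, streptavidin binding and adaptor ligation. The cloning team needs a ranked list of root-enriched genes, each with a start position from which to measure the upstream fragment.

1. Obtain both the oligo-dT primer and the switching oligo with 5′ biotin-TEG. Capture needs only the latter labeled, but an unmodified primer can form byproducts that displace the real tags on which promoter ranking depends.
2. Reserve the PCR handle for the switching oligo. Captured poly(A) ends should then fail to amplify exponentially.
3. Retain biotin-TEG on both primers when making double-stranded cDNA. After digestion, capture and ligation, amplify from handle and adaptor for about twelve cycles and size-select, because these steps complete the selection of 5′ tags.
4. Score an unfiltered pilot for the fraction of reads with primer sequence in either direction. The modification has little documented support, so its effect needs checking locally.
5. Stretch incomplete gene models to include their tag peaks, stopping short of same-strand neighbors. Otherwise many true starts go unassigned.
6. Rank genes by their root-to-stem and root-to-leaf ratios of tags per million, since fold changes are more dependable than abundance. Confirm candidates by qRT-PCR, then clone upstream of each main peak.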